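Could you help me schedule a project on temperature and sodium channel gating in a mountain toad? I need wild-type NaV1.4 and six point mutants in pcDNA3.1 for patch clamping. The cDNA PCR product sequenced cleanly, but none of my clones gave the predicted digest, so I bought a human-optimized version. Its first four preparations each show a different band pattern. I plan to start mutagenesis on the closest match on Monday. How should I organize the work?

Postpone mutagenesis, because every mutant would inherit an unreliable template. Different patterns from independent clones suggest rearrangement in E. coli. Ordinary optimization targets expression and can leave this instability in place, so another routine order may fail too.

1. Redesign the wild type to be as far from the native DNA as possible. At each residue, take the synonymous codon with the most changed bases, breaking ties away from your purchased version.
2. Remove new repeats, promoter-like motifs, extreme GC content and runs of rare codons.
3. Verify the translation and order the design with the supplier's optimizer disabled.
4. While waiting, screen more existing clones in a strain for unstable DNA at 30 °C. This is cheap but may not be enough.
5. Confirm that the new plasmid survives regrowth, and check its currents against mock-transfected cells.
6. Then make the six mutants, digesting and fully sequencing every preparation used for recording.

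Experience with this approach is limited to poison frog channels, so let step 5 decide whether your project proceeds.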